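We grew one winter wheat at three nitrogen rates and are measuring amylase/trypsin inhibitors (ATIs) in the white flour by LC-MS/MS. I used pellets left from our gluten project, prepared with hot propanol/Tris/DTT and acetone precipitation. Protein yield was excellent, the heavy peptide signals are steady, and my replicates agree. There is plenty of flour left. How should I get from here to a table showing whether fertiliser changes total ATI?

Go back to the spare flour and extract it with bicarbonate, because your present totals are probably low. The gluten preparation can capture nearly all protein yet consistently miss part of the 0.19, 0.53 and WASI inhibitors, with no compensating gain in CM types. Neither tight replicates nor steady standards would reveal that. Don't rescale the old numbers, since the shortfall depends on ATI composition, which fertiliser might alter.

Give each 50 mg portion two half-hour extractions at room temperature, using 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8) each time. Vacuum-dry the pooled supernatants and reconstitute in Tris (pH 8.5) mixed equally with 1-propanol. Spike in the heavy peptides before reducing, alkylating, drying and digesting with trypsin overnight.

Tabulate mg/g as nanomoles per whole extract multiplied by kDa and divided by 50. Add a column for ATI per total protein, because nitrogen usually raises protein content.

Experience elsewhere is mixed, so begin with replicated, side-by-side preparations of your lowest and highest nitrogen flours, and confirm the difference for each ATI.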